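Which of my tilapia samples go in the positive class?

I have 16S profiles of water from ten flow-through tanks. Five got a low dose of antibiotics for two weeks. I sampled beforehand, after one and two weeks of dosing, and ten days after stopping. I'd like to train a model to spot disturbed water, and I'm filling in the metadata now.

Most people would mark everything after the first dose positive. However, low-dose shifts in water can take two weeks to emerge and fade within a week of washout, even while skin stays altered. Control-like positives encourage false alarms.

Timing evidence is limited, so check each date in your training tanks, using Bray–Curtis dissimilarities at equal depth and PERMANOVA against same-day controls. Label water disturbed only where treated-to-control distances exceed control-to-control and baseline distances. Expect week two to qualify, provisionally mark washout "no detectable disturbance", and omit ambiguous sets.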